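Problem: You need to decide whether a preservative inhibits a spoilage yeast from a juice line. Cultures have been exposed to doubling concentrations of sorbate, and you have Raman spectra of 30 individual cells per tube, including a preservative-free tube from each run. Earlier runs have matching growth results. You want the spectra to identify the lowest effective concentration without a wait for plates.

Most people would first average each tube and fit a linear discriminant. That can make a working preservative look useless. Near the inhibitory dose, some cells may gain intensity where others lose it, so their changes cancel. Nor can one flat boundary separate both groups from the unchanged cells between them.

1. Correct backgrounds and normalise. From every spectrum, controls included, subtract the mean of that strain's same-day controls.
2. Plot histograms of the leading principal component scores. Look for treated cells spreading past the controls on both sides, and keep those cells.
3. Train a radial-kernel support vector machine on the full differences, labelling untreated cells "no effect" and cells from inhibited cultures "effect". Tune it within training folds.
4. Classify new cells individually. Report the lowest concentration at which most vote "effect".

This behaviour is known from limited work on antibiotic-treated E. coli, so check it in your yeast. Hold out whole days and score both voting and averaging against growth. If cells move only one way, averaging may be enough.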